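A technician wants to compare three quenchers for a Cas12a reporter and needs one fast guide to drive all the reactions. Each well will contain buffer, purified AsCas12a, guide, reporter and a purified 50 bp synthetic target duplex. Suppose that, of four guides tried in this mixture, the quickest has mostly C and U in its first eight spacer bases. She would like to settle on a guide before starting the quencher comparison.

Question 1. When does speed in buffer mislead in choosing a guide?

Answer. It misleads when the working reaction contains background DNA. Random DNA slows some AsCas12a guides severalfold more than others, generally affecting purine-rich seeds least.

Question 2. Does that apply to her wells?

Answer. No. Apart from the reporter, their only DNA is the target itself. There is no background to cause a slowdown, and the ranking comes from the mixture she will actually use.

Question 3. Which guide should she take?

Answer. She should take the quickest, with its pyrimidine-rich seed, and start comparing quenchers.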